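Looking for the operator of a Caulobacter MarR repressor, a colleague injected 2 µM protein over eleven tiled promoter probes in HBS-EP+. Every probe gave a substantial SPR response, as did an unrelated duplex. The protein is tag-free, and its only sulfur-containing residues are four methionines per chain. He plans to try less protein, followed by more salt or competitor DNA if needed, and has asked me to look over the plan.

Most people would lower the concentration first, and here that is right. Oxidation would take priority if the protein had even one cysteine, because in reductant-free buffer disulfide-linked dimers may give strong signals on all probes. Methionine cannot form disulfides, so this protein needs no DTT test. Ordinary nonspecific binding at 2 µM is a more likely explanation.

He should rescreen at 10, 100 and 1,000 nM, retaining the unrelated duplex. If that control still binds appreciably, he can raise NaCl stepwise from 150 mM or add nonspecific competitor DNA, changing one thing at a time. Persistent background would justify checking the stock for aggregates and the reference channel for surface binding.

To compare probes, he should divide each reference-subtracted response from late in the injection by Rmax and multiply by 100. Rmax equals captured DNA response × (dimer mass/probe mass) × 0.78. Probes that stay well above the control as background falls are the ones to truncate and align. His plan can go ahead as written.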